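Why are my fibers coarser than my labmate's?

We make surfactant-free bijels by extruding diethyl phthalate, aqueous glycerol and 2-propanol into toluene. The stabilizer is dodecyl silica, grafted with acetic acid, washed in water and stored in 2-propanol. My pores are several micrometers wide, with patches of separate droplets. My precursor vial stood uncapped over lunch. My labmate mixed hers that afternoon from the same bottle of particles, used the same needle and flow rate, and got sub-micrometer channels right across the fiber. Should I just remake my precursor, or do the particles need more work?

Best answer: Remake the precursor.

The particles would be a suspect if this were an untried batch. Water washing after an acetic acid graft tends to leave silica around pH 3, and unless it is brought to pH 7–8 before going into alcohol, it stays weakly ionized and gives much larger domains. However, that fault would affect everyone who used the bottle. Your labmate got a fine network from it on the same day, so there is no reason to take the stock back into water.

An open vial loses 2-propanol, which moves the mixture away from its critical composition and can favor droplets over connected channels. Mix a fresh one with about 43% 2-propanol, 21% diethyl phthalate and 36% aqueous glycerol (30 wt%) by volume, containing 16 wt% particles. Remember to count the alcohol that comes in with the stock. Cap the vial at once, make sure the liquid is a single phase, and extrude promptly. Then image the core as well as the rim, because a fine surface can conceal a coarse interior.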